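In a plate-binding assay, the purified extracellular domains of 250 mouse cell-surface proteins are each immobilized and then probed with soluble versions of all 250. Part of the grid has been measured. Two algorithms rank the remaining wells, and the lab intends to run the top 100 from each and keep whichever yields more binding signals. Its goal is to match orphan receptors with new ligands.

The grid contains two populations. Many surface proteins bind their own copies, while few arbitrary pairs bind, so diagonal wells are much richer in positives. If a list contains d diagonal wells with hit rate p, and the rest have hit rate q, then

expected signals = dp + (100 − d)q.

With p far above q, increasing d wins the contest with real, repeatable binding but no new partners. Therefore count d for each algorithm, set diagonal wells aside, and refill both lists to 100. Choose on those results, and compare self-binding predictions separately.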